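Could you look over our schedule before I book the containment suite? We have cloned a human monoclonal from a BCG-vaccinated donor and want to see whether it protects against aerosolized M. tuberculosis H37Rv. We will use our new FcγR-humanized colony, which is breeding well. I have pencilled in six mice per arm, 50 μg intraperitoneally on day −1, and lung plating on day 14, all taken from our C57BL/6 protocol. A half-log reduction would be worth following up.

Book provisionally for day 21. Humanized mice can lag behind wild-type mice in lung burden at two weeks and close the gap by four, so your inherited date could hide a useful antibody.

1. Establish your baseline first, because the evidence is confined to Erdman in a single laboratory and may not hold for H37Rv. Put untreated mice of both lines through one aerosol run, and plate seven or eight per line on each of days 14, 21 and 28.
2. Adopt the first date on which humanized counts come close to wild-type counts and clear the detection limit comfortably. If the pilot is impossible, keep day 21.
3. Retain your first injection and add another 50 μg on day 10. A three-week harvest should still precede the anti-human response, which tends to emerge in weeks four to five.
4. Recalculate group size as 16 × (SD/difference)² for 80% power. If your humanized SD were 0.4 log10 CFU, a half-log effect would need about eleven per arm.
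5. Before interpreting the result, verify that a half-log fall from your controls was measurable.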